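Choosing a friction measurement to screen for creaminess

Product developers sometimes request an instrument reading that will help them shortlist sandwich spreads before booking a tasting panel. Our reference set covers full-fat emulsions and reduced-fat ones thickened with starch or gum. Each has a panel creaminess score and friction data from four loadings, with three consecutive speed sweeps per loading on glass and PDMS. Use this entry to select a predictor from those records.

1. Keep sweep 1. Thickened reduced-fat spreads can approach full-fat friction once worked, so discarding it may remove differences that tasters notice.

2. Average each product's four loadings separately for each sweep number and speed, because successive sweeps measure different states of the spread.

3. Correlate creaminess with those means at every speed, one sweep at a time. Pooling could blur the relationship, and no sweep is known to represent the mouth best.

4. Validate the chosen sweep and speed on new products, because the strongest of many correlations may be partly luck.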